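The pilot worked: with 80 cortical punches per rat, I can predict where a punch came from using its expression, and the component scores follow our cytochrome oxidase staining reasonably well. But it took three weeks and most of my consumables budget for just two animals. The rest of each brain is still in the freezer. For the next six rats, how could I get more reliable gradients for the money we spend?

I'd take about 30 to 40 punches per rat and switch to cheaper pooled libraries. Broad gradients make neighboring punches partly redundant, so reliability usually gains more from extra animals than from dense sampling.

Test that on your pilot first, for free. Draw evenly spread subsets of 20, 30, 40 and 60 punches, fit on one rat, and predict the other, then swap. Choose the smallest number at which position error and agreement with cytochrome oxidase level off. If you sequenced, thin the reads too. Two animals give only a rough guide, so leave some margin.

If you're making an individual library per punch, that is probably the biggest saving. Methods such as BRB-seq or prime-seq barcode samples during reverse transcription, so you process a whole plate in one tube. Use bead extraction in plates and start at around 2 to 5 million reads per punch. Six rats at 32 punches fill two plates, though you'll want a few extra wells for blanks and a shared reference RNA. Get a core facility quote as well, since it could save you weeks. A targeted panel of 50 to 100 genes is an alternative if you only need to score the existing gradients, but it limits discovery.

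Sample the same atlas positions in one hemisphere of every rat, covering the cortical extremes and both strongly and weakly stained areas. Keep punch diameter and depth constant and avoid white matter, because varying layer content can masquerade as a gradient. Photograph each slab after punching so you can use actual positions. Spread animals and regions across plates, and validate by leaving out whole rats.

Use the frozen tissue to trial the cheaper protocol before committing new animals. About a dozen punches per brain, mirroring pilot sites if the opposite cortex is intact, will show whether it recovers the same scores. Bank extra punches from the new rats too, and process them only where the map remains uncertain.

If that trial has spare wells, add punches from subcortex, brainstem and cerebellum. In a supervised fit against position, such as PLS, contrasts between structures can help define gradients that are faint within cortex. Normalize and fit all structures together, then compare only the cortical scores with your staining. This may not carry over from humans to rats, so budget for such punches only if they beat a cortex-only fit with equally many samples in the held-out rat.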